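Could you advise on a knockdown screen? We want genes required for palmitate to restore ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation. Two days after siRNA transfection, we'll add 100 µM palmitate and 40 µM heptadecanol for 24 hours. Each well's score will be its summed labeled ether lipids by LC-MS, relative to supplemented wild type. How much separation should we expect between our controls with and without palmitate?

Your score treats several products as though they were one. If a treatment reaches only some of them, the rest contribute signal without contributing any gain, and may even offset it. Plant biologists see this when seedlings are transferred to fluridone: branches multiply on the older root and dwindle on the newer, leaving whole-root counts deceptively steady.

Your two zones are the phosphatidylethanolamine (PE) and phosphatidylcholine (PC) classes. Palmitate returns the mutant's ether PE labeling to almost normal, but does nothing for its ether PC. Expect a smaller fold separation than PE would give, and a risk of missing genes with partial effects. Your denominator is also affected, since palmitate markedly suppresses ether PC labeling in wild type. That makes even unrescued wells look closer to normal.

Score the screen on PE(O-39:7), and keep PC(O-37:4) in its own column as secondary information. Normalize each to its class standard and protein, then subtract wells given no heptadecanol. In a pilot with control siRNA, confirm that other labeled ether PE species follow the marker, and run wild type both untreated and supplemented. Call a hit when a knockdown reduces the palmitate-induced rise in the mutant's own PE marker.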